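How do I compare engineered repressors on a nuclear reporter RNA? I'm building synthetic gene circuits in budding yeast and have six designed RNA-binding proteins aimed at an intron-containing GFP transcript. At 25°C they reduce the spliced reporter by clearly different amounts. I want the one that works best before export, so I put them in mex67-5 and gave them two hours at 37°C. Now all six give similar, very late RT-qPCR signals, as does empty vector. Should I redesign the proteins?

Move the assay into a mex67-5 rrp6Δ double mutant before you redesign anything. Your late empty-vector signal suggests that the block itself has depleted the reporter. The nuclear exosome can degrade retained mRNA, leaving too little for any repressor to lower measurably. Removing its Rrp6 nuclease can restore that range.

1. Introduce the reporter with each design or empty vector into the double mutant. Include both single mutants and wild type so you can separate the effects of the mutations.

2. Grow under selection at 25°C to early log phase. Collect a baseline, then transfer half of each culture to 37°C.

3. Set the harvest with an empty-vector pilot at 15, 30, 60 and 120 minutes. Old cytoplasmic RNA remains at roughly 2^(−t/h), where t is time and h is half-life, so three half-lives leave about an eighth. Pick the earliest point when it has largely gone and you could still quantify a severalfold reduction. Expect to start near an hour. Long incubations can cost you the signal even without Rrp6.

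4. Confirm by in situ hybridisation that the double mutant holds the RNA in its nucleus.

5. Assay spliced and unspliced reporter separately against SCR1, within the quantitative range of your PCR. Their ratio alone won't measure splicing, as both can be degraded.

6. Compute repression as 1 − S(design)/S(empty vector), taking normalised spliced values from the same strain, temperature and time. Compare with baseline, because constitutively expressed proteins were already acting before the shift.

The support for this is qualitative, concerns one natural transcript, and is mixed in other labs' hands. Test it on your reporter by checking that the deletion raises the blocked empty-vector signal and that your best-established repressor lowers it again. If the control still sits near the detection limit, another nuclease such as Rat1 may be responsible, and the absence of repression tells you nothing about your designs.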